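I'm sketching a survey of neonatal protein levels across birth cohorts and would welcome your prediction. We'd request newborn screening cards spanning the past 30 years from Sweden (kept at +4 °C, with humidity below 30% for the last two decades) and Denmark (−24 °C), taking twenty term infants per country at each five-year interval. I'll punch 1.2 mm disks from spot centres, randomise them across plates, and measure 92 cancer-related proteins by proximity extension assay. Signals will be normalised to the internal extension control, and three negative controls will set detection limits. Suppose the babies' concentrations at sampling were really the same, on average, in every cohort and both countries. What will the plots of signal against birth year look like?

Equal starting concentrations would give flat lines only if the cards yielded protein equally well at every age, and here birth year is also storage time. Drying and cold slow oxidation, epitope damage and loss of extractability, but would they slow them enough? As a rough illustration, losing just 2% a year leaves about 55% after thirty years, nearly one log2 unit down, which twenty infants per point could well reveal. The extension control is added during the assay, so it cannot correct for losses on the card, and randomising plates won't either.

Nor do the countries share the effect equally. Deterioration should be faster at +4 °C than at −24 °C, and the oldest Swedish cards also spent about a decade without that humidity control.

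So I expect robust proteins to look nearly flat, while many others slope upwards towards recent birth years, with some scarce ones falling below detection in the oldest cards. The Swedish lines should generally be steeper, lying below the Danish ones in early cohorts and converging in recent ones, purely through storage.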